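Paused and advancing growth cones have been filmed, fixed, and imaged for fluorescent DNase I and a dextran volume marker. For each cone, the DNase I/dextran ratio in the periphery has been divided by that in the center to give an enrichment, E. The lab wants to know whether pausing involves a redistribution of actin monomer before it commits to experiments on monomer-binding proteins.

Staining sums monomer, pointed ends, and mitochondria. If the last two contribute a fraction f, monomer contributes 1 − f, giving:

Soluble enrichment ≈ E × (1 − f(periphery))/(1 − f(center)).

Thus mitochondria crowding the center lower E even with monomer concentration unchanged, mimicking redistribution.

To obtain f, detergent-extract living sister cones in filament-stabilizing buffer, then fix, stain, and image them identically. Divide their mean regional DNase I intensity by the fixed-first mean, separately for paused and advancing cones. Show uncorrected values too, since the formula is unvalidated and requires that extraction remove all monomer and no other binding sites.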